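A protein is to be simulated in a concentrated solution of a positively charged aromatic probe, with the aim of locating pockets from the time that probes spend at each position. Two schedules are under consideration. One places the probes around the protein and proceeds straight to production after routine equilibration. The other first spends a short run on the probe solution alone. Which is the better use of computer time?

The mean count in a small volume V is n = cVK, where c is the surrounding probe number density and K is the enrichment caused by the protein. Dividing by the nominal count c₀V gives Kc/c₀. This recovers K only when c matches c₀.

Charge cannot ensure that. Protonated isoindoline, layered around a protein at about 1 M in GAFF2/TIP3P, fails to mix evenly, so other aromatic cations deserve a check.

To isolate association between probes, remove both the protein and the layer. Simulate randomly scattered probes with counterions at working concentration for about 20 ns, then examine ring-centre pair distributions, cluster sizes and ring angles.

Lasting clusters call for a correction acting only between probes. The first candidate is an uncharged ring-centre Lennard-Jones dummy, with Rmin = 12 Å, ε = 0.0001 kcal/mol and no interactions with other atom types. A repeat differing only by that dummy establishes its effect. A probe that stays mixed needs no modification.

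Choose the second schedule, then start the protein system dispersed and confirm an even bulk before counting.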